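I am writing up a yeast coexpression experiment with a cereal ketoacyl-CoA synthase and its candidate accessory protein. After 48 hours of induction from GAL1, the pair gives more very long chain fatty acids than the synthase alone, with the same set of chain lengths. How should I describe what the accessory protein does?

The usual reading is that it only boosts quantity, but galactose induction can hide an entire elongation cycle. Before writing that, express both genes from GPD on high-copy plasmids in a wild-type diploid, using selective glucose medium for 72 hours at 30°C. Change promoter, sugar and time together, since the decisive factor is unknown. Look for a longer product missing from empty-vector and both single-gene controls, then confirm in another diploid. The evidence is limited to maize, so treat your ceiling as provisional until you have compared regimes and hosts.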